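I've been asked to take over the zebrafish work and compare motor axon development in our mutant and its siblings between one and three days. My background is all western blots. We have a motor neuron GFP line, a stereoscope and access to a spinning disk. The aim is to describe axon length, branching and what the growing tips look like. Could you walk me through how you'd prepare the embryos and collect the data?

I'd image them alive on the spinning disk, since the GFP needs no staining and fixation can distort the fine tips. Get someone to supervise your first session.

1. Cross heterozygotes carrying GFP, collect eggs within a 30 minute window, and raise them at 28.5°C in E3 medium.
2. Select GFP-positive embryos, using the stereoscope if it has fluorescence. For later stages, add 0.003% PTU from about 22 hours to block pigment, treating everyone alike.
3. Image at about 26, 48 and 72 hours. The first is best for growth cones, and the others for branching. Check staging, since delay can mimic short axons.
4. Remove chorions with forceps, anaesthetise in 0.016% buffered tricaine, and mount sideways against a glass-bottomed dish in 1% low-melting agarose cooled to about 35°C. Cover with tricaine medium.
5. Take 20x stacks at 1 µm steps of the same segments above the yolk extension. For tips, use 40x or 60x water immersion, every 30 to 60 seconds for ten minutes at low power.
6. Keep embryos individually and genotype afterwards. Aim for 10 to 15 per genotype across three clutches.
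7. Trace length and branches blind in Fiji's SNT, measure tip area and filopodia, and average per embryo.

If overlapping axons defeat tracing, inject an mnx1-driven membrane reporter at the one-cell stage to label single neurons.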